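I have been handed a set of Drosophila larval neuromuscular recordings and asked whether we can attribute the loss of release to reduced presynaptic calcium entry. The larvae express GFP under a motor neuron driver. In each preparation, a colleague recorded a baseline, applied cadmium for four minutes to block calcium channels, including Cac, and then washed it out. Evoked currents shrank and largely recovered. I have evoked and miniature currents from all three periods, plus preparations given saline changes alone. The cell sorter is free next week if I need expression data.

My first question is whether anything besides the intended target could have been depleted. That would be a serious concern with chronic RNAi. Over days, knocking down one active-zone gene can lower its partners' mRNA and protein, sometimes almost as much as targeting them directly. Rbp RNAi can roughly halve unc-13 mRNA, and cac RNAi can lower Rbp. If these were cac knockdown larvae, I would sort neurons and measure Rbp, unc-13 and Rim alongside cac before assigning the phenotype.

But the exposure here lasted four minutes, and each synapse supplied its own baseline. That is too little time for altered gene expression to deplete proteins at the terminal. A partner expression panel would not help, so I will leave the sorter alone and do the ordinary paired analysis.

1. I will check holding current, input resistance and clamp quality throughout each recording, using the same exclusion rules for both groups. A deteriorating muscle could imitate a block.

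2. I will average evoked and miniature amplitudes over a stable window in each period. Steady miniature amplitudes would argue against a change in the muscle's sensitivity to glutamate.

3. I will estimate quantal content as mean evoked current divided by mean miniature current.

4. I will divide quantal content during treatment and washout by that preparation's baseline value.

5. I will compare these ratios with the saline-only ratios to account for rundown, counting larvae as replicates and reporting confidence intervals.

6. I will plot the washout values alongside the others, since prompt recovery supports a reversible block.

If quantal content falls beyond any rundown while miniature amplitude holds, I will write that acute calcium channel block reduced evoked release. The recordings already in hand are enough to decide that.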